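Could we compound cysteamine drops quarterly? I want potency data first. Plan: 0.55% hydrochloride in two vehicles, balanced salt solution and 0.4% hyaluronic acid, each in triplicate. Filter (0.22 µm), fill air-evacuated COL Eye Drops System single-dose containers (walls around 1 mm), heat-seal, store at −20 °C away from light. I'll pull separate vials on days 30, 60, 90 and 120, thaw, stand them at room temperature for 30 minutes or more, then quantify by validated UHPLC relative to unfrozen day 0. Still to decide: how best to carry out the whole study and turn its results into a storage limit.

We are mainly tracking oxidation to cystamine, so let's follow the oxygen. Could freezing crack the walls and admit more? Millimetre-thick plastic seems unlikely to fail in one freeze if we leave room for expansion. Damage would have to be common to shift the curve, and any resulting loss would belong to the product we actually dispense. A seal and leak check is enough.

Could the wait after thawing distort things? Half an hour should cost little, but many hours might, so we fix it at 30 to 60 minutes. We also mix gently before sampling, since freezing leaves concentration gradients, especially in hyaluronic acid.

We can therefore run the study as planned, preparing three independent batches per vehicle and taking day 0 from filtered, filled containers. At each pull we measure cysteamine, cystamine, pH, osmolality and appearance. For each vehicle, we set the limit where the one-sided 95% lower confidence bound on potency reaches 90% of initial, provided the other specifications hold, and claim no more than 120 days. We add a thawed hold matching patient use and allow for that loss. Passing at day 120 would support quarterly compounding with about a month's margin, subject to sterility testing and local beyond-use limits.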